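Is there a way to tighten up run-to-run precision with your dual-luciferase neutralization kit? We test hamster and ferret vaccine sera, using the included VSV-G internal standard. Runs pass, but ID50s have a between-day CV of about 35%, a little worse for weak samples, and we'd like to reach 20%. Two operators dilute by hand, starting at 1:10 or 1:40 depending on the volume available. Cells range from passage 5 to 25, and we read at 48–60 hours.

Yes. Cell passage and dilution technique are the likeliest contributors, so I'd make these changes in order.

1. Bank one cell lot, use a narrow window such as passages 5 to 12, and standardize seeding density.
2. Start every serum at one dilution, ideally 1:20 so weak curves remain bracketed. Transfer at least 10 µL and change tips between steps.
3. Read at 48 ± 1 hours with reagents at room temperature.
4. Use single-use virus aliquots and normalize titers to a reference serum on every plate, since VSV-G cannot correct serum dilution errors.
5. Check raw VSV-G signal for both species. Ferret sera can inhibit it nonspecifically, biasing weak titers downward. If it falls in concentrated serum, normalize to no-serum wells instead, or validate a standard bearing the RdPro envelope.

Have both operators test the same three sera on three days. A consistent operator gap implicates pipetting, while shared shifts implicate cells or reagents. If weak samples remain above 20%, report the geometric mean of two independent runs, which cuts CV by about 30%.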